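A check cannot measure uncertainty from a choice that it never varies.

Repeated simulations of a ring-shaped peptide can agree on the wrong shape, because every repeat is stuck behind the same energy barrier. Their agreement looks like convergence until a hotter simulation or a different protocol lets the molecule escape.

In dim retinal images, fluorescence lifetimes come out longer when fitted per cell than per small pixel patch, possibly because sparse counts miss late photons. Both methods pass their own fit checks, so the gap shows only when they are compared.

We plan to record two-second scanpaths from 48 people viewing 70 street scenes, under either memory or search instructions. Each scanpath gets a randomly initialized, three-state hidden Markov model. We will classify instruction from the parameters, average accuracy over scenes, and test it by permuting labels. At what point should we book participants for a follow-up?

The booking depends on a test that leaves an earlier choice untouched, and so omits its uncertainty.

| Case | Held fixed | False comfort |
|---|---|---|
| Peptide | Protocol | Agreeing repeats |
| Retina | Pooling method | Good fits |
| Gaze | Fitting seed | Small p-value |

Unlike the retinal offset, a seed's effect has no set direction. It can decide significance even after averaging over scenes, so the follow-up could be chasing a lucky fit.

Before booking, choose at least ten seeds and repeat the fitting, cross-validation and permutation under each. Check that shuffled labels score near 50%, and look for leakage if they score much higher. Report every seed's accuracy, chance level and p-value. If significance varies, plan the follow-up as a test of a fragile result.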